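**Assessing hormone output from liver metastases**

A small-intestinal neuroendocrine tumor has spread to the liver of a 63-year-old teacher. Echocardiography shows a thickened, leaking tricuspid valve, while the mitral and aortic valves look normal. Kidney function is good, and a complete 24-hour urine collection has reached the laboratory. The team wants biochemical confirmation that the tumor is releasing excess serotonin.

Measure 24-hour urinary 5-hydroxyindoleacetic acid (5-HIAA), the standard clinical marker. Confirm that the collection was preserved as the laboratory requires and that serotonin-rich foods and interfering medicines were accounted for. Multiply concentration by collection volume, and compare daily excretion with the laboratory's reference interval.

The choice would differ in a mouse with a serotonin-producing liver tumor. In that animal, 5-HIAA can remain near control levels while the right heart valves remodel, so the preferred readout is ln(serotonin/creatinine) in 24-hour urine. Mice can dispose of serotonin by glucuronidation, which may divert the excess away from 5-HIAA. That explanation is unproven and findings differ between laboratories, so anyone working with mice should check both analytes against their own controls.

Here the urine comes from a person. Humans clear serotonin mainly through monoamine oxidase, and the resulting 5-HIAA is an established measure of tumor secretion. There is no reason to change analytes. A clearly raised result confirms serotonin excess and, together with the echocardiogram, supports carcinoid heart disease.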